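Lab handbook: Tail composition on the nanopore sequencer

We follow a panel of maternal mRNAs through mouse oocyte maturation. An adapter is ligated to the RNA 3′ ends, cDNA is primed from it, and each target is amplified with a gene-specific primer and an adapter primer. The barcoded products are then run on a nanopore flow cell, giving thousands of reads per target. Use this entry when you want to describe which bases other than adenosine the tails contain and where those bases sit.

Confirm the frequency and position of non-A bases with a differently prepared library before interpreting them. Ligation-PCR amplicons can show uridine rivaling adenosine at the first tail position when other methods find little. The evidence is limited and comes from short reads, but our protocol retains the ligation and PCR, so changing the sequencer gives no assurance.

1. Reserve RNA from every stage before ligation. The comparison needs the same biological material without the same handling.
2. Note how the reverse transcription primer ends. Terminal thymidines favor A-ended molecules and undercount tails that end in uridine.
3. Extract the bases between UTR and adapter, checking the boundary against the genome. Leftover UTR can pass for added uridine.
4. At each position, divide the uridine count by the number of tails reaching it. This keeps short tails from diluting later positions.
5. Make ribodepleted RNA-seq libraries from the reserved RNA and score reads spanning the junction. This step matters most, because it avoids adapter-anchored, gene-specific PCR. A few dozen reads per target can separate about half from a few percent, whereas repeating the basecalling leaves any preparation bias intact.
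6. Treat other checks according to their limits. Sanger clones share the ligation and PCR. Direct RNA sequencing avoids amplification, but its homopolymer errors can appear as scattered uridines.
7. Record counts per method and transcript, comparing presence, frequency and location separately. Methods can agree that mixed tails exist while disagreeing on everything else.
8. Interpret only what agrees. If junction uridine holds up, look for uridine followed by adenosine within single reads before suggesting an order of addition. Otherwise, call it a possibly technical amplicon observation and offer no mechanism.
9. Check length trends on a gel. Sequencing tends to underestimate length, but the direction of change between stages processed together can hold even when composition does not.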